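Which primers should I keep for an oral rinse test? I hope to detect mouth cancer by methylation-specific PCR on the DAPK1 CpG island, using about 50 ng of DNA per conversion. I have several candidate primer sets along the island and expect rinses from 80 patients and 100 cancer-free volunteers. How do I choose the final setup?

The usual first move is to rank the sets by sensitivity and keep the top one. A ranking hides whether the runner-up finds the same patients. In low-input urine DNA for prostate cancer, assays on different regions and strands of one island often detect different people. Accepting either raises sensitivity there, usually at a smaller cost in specificity. With oral rinses and your higher input, treat the overlap as unknown and measure it.

Choose a forward-strand and a reverse-strand assay on different regions, and run both on everyone. Take the more sensitive one as your baseline. Count the patients positive only with the other assay and divide by 80 to get the sensitivity gained. Count the volunteers positive only with that assay and divide by 100 to get the specificity lost.

A useful partner adds a clearly larger fraction of patients than volunteers, whereas a redundant one adds hardly anyone. Keep the partner if its added cancers justify its false positives, and then report a single DAPK1 result, positive when either assay amplifies.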